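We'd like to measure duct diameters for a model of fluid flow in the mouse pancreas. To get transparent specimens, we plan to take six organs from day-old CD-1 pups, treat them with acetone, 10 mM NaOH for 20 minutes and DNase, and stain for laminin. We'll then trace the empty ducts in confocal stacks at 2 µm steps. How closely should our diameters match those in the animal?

You would be measuring the shape of a framework after taking away everything that fills it. That works if the framework can carry itself. One that is still being built may lean on its contents, and then it will fold when they go, however delicately they are removed.

Here the framework is day-old matrix, which is probably too weak to stand without its cells. Even 20 minutes in 10 mM NaOH leaves newborn pancreas as a dense, collapsed scaffold with interrupted basement membranes. Laminin remains, so a positive stain could reassure you while you trace flattened ducts and lose others altogether. Your diameters could err either way, because collapse narrows the outlines, while laminin lies outside the epithelium and so encloses more than the true lumen.

The matrix needs stabilizing while the cells still hold it open. Straight after dissection, agitate each organ for 5 minutes at room temperature in the carbodiimide crosslinker EDC, freshly made at 5 mM in 0.1 M MES, pH 4.7. This must precede the acetone, because EDC is thought to stay outside cells only while they are intact. Rinse thoroughly in ultrapure water and continue as planned. The cells still come out, but lobules and basement membranes are preserved.

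The evidence for that preservation is qualitative, so check the dimensions before modelling with them. Section native organs alongside scaffolds made with and without EDC, and use the crosslinked scaffolds for tracing if their laminin outlines are continuous and match the native ones in width, then subtract the epithelial thickness on both sides, measured in native sections, to estimate the lumen.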